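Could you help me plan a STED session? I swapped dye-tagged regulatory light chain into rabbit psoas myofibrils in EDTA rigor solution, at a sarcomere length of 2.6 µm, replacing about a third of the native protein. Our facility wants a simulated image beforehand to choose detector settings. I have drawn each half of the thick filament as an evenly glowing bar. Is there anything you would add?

Your image records where incoming protein bound. In rigor, that favors sites outside filament overlap, apparently because easy access outweighs any loosening of light chains on strained heads. Overlap starts at half the sarcomere length minus the thin-filament length: 1.3 − 1.1 = 0.2 µm from the M-line. Draw the heads inside that boundary, in the P-zone, brighter than those farther out, then apply your instrument's blur. Results differ between labs, so measure the contrast in a pilot image by fitting each zone's density. For conformation, you will need intensity-normalized polarization.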